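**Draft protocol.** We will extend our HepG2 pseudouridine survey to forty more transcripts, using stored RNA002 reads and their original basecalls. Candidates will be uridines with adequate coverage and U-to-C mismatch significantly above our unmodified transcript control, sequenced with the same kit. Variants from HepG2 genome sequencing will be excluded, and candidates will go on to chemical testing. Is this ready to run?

**Comments.** Inherited T-to-C variants could mimic the signal, but the genome data already remove them.

The method does rest on a basecalling error, and errors can fade with upgrades. On RNA004, real pseudouridines may show almost no mismatch and be rejected. Laboratories differ on the extent, so check modified standards if you ever move to that chemistry.

That loss requires the newer system. These are RNA002 reads with their original basecalls, where the miscall is the established signature. RNA004 scoring should not be applied to them, and the draft can run as written.

1. Exclude genomic variants and poorly covered positions.
2. Tabulate U-to-C mismatch in the sample and control.
3. Keep sites significantly above the control.
4. Send those candidates for chemical testing as planned.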